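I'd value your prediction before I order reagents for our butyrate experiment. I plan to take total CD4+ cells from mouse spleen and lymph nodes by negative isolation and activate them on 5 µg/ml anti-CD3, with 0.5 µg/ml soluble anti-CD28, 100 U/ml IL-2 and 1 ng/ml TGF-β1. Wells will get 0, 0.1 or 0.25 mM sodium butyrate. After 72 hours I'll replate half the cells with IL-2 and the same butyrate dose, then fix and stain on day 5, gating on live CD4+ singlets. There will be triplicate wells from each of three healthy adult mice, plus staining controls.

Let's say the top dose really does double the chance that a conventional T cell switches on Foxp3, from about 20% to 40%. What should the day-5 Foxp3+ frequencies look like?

I notice that this induction method is usually run on sorted naïve cells, where almost every Foxp3+ cell at the end represents a new conversion. Total CD4+ cells from healthy mice already include roughly 10 to 15% Tregs, along with some memory cells that convert poorly. Since the supposed 20% and 40% apply to conventional cells overall, I can treat the memory cells as already counted, but I need to add the Tregs.

If I start with 10% Tregs and all populations grow equally, the control gives 10% plus a fifth of the remaining 90%, or 28%. The top dose gives 10% plus 36%, or 46%. Conventional cells often outgrow established Tregs under this stimulation, and if the original Tregs fall to 5% of the culture, I get 24% and 43%. Either way, the baseline rises and the fold change shrinks, but the gap remains close to 20 points.

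Could butyrate favour those existing Tregs enough to imitate conversion? To reach 46% with conversion stuck at 20%, their descendants would need to make up about a third of the culture, which requires roughly a fourfold growth or survival advantage relative to the control. Butyrate can slow proliferation at 0.25 mM, so some enrichment is plausible, but I would expect it to add a few points. An advantage large enough to explain everything would probably show up as a marked fall in live cell yield.

I therefore predict roughly 25 to 30% Foxp3+ without butyrate and 43 to 50% at 0.25 mM, with 0.1 mM probably in between. That is a clear increase of about 1.6 to 1.8-fold. I would go ahead, recording day-0 Foxp3 frequency and day-5 live counts. If the aim is to measure the conversion probability itself, I would order a naïve CD4 isolation kit that also depletes CD25+ cells.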